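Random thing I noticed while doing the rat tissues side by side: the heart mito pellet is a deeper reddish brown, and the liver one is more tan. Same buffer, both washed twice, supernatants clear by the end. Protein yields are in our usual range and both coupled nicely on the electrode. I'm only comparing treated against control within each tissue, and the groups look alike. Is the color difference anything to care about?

No, that's how they normally look. Heart mitochondria have densely packed cristae and considerably more cytochromes per milligram of protein, and those heme proteins give the deeper reddish brown. Liver mitochondria devote more of their protein to matrix metabolism, so they look tan.

With clear washes, your usual yields and good coupling, both preps sound healthy, and a difference between tissues doesn't affect your treated versus control comparisons. Carry on as you are.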